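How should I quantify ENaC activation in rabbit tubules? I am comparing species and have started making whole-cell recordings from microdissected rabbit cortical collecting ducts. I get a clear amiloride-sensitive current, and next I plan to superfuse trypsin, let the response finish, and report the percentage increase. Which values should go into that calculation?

**Best answer:** Choose your endpoint beforehand. In mouse collecting ducts, current rises even without enzyme, and the response to 20 µg/ml trypsin typically turns downward after 3–5 minutes. Letting it "finish" mixes decay with drift.

Alternate amiloride and washout throughout, adding trypsin at zero. Divide the amiloride-sensitive current at +3 minutes by that at −1 minute. Subtract the average ratio from separate, identically timed mock exchanges, then multiply by 100.

Those times come from one laboratory's mouse work, so find the rabbit peak in pilots and fix your endpoint accordingly.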